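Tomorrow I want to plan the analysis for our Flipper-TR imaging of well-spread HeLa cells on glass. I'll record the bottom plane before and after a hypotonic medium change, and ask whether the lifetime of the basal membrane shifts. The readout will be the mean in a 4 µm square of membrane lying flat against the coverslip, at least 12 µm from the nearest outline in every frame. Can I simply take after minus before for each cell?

Bottom-plane images of cells on glass carry a high-lifetime rim, 1–2 µm wide, which persists in micropatterned HeLa even with actin arrested. That would matter if I were comparing the outline with the centre and crediting the excess to protrusion.

My square, though, stays at least 12 µm inside, on membrane against the glass. Whether the rim comes from upward-curving membrane or a local packing change, it contributes none of my pixels. No rim correction is needed. I'll subtract each cell's starting mean from its final mean and report those paired lifetime changes.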